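Mouse blood stem cells in albumin medium sit among inflammatory cytokines released by the culture. These possibly explain why inhibitors that reduce interferon signalling seem harmless there, although they hinder expansion in polyvinyl alcohol medium. The cytokines may stand in for the lost signal, but albumin might also be soaking up the drug.

A firmer example comes from midbrain recordings. After dopamine release is genetically impaired, stimulation still recruits norepinephrine axons, which drive the same receptors. Their current makes the dopamine neurons seem less damaged than they are. The shared danger is reading an alternative supply as evidence that little was lost.

Consider this enquiry to our screening service.

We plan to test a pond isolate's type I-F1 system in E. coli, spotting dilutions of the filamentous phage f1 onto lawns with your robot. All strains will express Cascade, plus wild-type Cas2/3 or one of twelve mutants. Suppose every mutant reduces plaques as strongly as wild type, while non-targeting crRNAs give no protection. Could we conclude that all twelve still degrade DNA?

This design perturbs a single component and scores only overall success, which any untouched route might preserve. The mutant enzymes correspond to the impaired dopamine neurons, and Cascade to the axons left working. In one I-F1 system, Cascade suppresses M13, a close relative of f1, without Cas2/3. Your pairing may behave likewise, so twelve dead enzymes could be reported as active. Non-targeting controls cannot exclude this, as they also abolish binding.

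From that result, report only reduced plaques, with degradation untested. We would ask for strains with targeting crRNA alone, plus Cas2/3, plus Cascade, and plus both. Should protection vanish without Cas2/3, your plaques do test its function. Should Cascade suffice, measure transformation with a multicopy protospacer-and-PAM plasmid, as non-target over target colonies per microgram, in at least three independent experiments. Cascade may partly interfere there too, so call a mutant active only when it clearly outperforms the Cascade-only strain.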